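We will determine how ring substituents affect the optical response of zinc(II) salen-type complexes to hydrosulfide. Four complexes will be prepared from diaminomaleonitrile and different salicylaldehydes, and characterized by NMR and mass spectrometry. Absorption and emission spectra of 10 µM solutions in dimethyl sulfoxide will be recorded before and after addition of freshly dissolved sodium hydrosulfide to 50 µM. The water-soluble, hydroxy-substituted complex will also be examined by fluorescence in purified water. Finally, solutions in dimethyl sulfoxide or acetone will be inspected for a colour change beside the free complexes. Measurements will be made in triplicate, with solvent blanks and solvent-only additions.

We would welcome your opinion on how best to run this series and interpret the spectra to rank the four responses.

I'll follow the hydrosulfide from the bottle. The solid is usually hydrated and partly oxidized, and solutions lose more to air. With a fivefold excess, modest losses should matter little for a strongly binding complex, and a shared fresh stock keeps the comparison fair. In unbuffered water, though, dissolved carbon dioxide can convert an appreciable share to volatile hydrogen sulfide, whose pKa is about 7. I would cap that cuvette, check its pH and report it separately.

Once the hydrosulfide reaches the zinc, could something else be giving the same signal? Glutathione or cysteine might coordinate, but neither is present in these solutions. They matter for a later claim of biological selectivity and cannot affect this ranking.

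Then I ask whether it stays as an adduct. It could strip out zinc as the sulfide or deprotonate the hydroxy-substituted ligand. The tetradentate ligand holds zinc well and leaves an axial site available, so binding is my likelier reading for prompt measurements at this small excess. A stable spectrum distinct from the free ligand, clean isosbestic points and a different response to a non-coordinating base would support that.

I would go ahead with the series and rank it in dimethyl sulfoxide, using the same stock, added volume, temperature and reading time. Report the absorption shift and fractional change in integrated emission separately, since they may give different orders and either enhancement or quenching counts as a response. Excite near an isosbestic point where possible, and use your absorption spectra to correct for inner filtering by these strongly coloured solutions. The result will be a valid ranking of response to 50 µM hydrosulfide, combining affinity with the optical change on binding, and a short titration would separate those contributions. The visible colours, including those in acetone, serve as qualitative support.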